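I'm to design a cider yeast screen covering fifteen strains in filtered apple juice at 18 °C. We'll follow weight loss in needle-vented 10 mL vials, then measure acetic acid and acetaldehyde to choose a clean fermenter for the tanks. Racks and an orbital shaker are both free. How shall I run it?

A few millilitres will be representing a tank, with vastly more surface for their volume. Agitating any such miniature increases its contact with the gas above, which can redirect metabolism. I could end up blaming a cider strain for faults that my vial produced.

In grape must, shaking these vials can spoil replicate agreement, probably via oxygen, and 5 mL kept still repeats best of the setups tried. Shaken 5 mL tends to give less acetic acid, but shaken 3 mL can give excessive amounts of both my compounds behind unremarkable mean CO2 curves. Even for wine the reports conflict, so for cider I can only suspect it.

I'll provisionally choose 5 mL static, and test it against both shaken fills with four strains and six replicates. If it ferments to dryness and has the smallest coefficients of variation, I'll use it for all fifteen.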